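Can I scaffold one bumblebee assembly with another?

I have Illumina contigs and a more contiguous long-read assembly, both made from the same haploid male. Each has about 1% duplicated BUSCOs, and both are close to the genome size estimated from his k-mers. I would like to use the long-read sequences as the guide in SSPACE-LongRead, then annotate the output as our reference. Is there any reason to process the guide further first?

Best answer: An assembly can list alleles as separate loci only when its DNA contained multiple haplotypes. With diploid or pooled material, a redundant guide, such as a Supernova megabubbles export, can leave many or most BUSCOs falsely duplicated despite clean starting contigs. There you would use one individual's pseudo-haplotype, checked by BUSCO, depth and k-mer size, and purged if necessary.

Your assemblies both come from one haploid male, so there is no second haplotype to import. Scaffold as planned, run your usual BUSCO check on the output, and annotate.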